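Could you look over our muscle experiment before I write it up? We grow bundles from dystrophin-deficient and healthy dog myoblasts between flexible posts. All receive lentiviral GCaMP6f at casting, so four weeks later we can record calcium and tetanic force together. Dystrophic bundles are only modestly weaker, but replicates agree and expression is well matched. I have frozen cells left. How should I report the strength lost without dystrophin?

Report it as the deficit in GCaMP-expressing bundles, possibly a substantial underestimate, and thaw those cells. A sensor that binds calcium for four weeks may protect calcium-stressed muscle while weakening healthy muscle. Equal expression cannot cancel opposite effects.

Divide each genotype among no virus, empty vector and sensor, matching viral doses. Start with eight bundles per group and repeat with independent preparations. Test at the same age, stimulation and bath calcium.

For each condition, calculate R = mean dystrophic force / mean healthy force. The number you want is 1 − R without virus.

Empty vector versus no virus reveals transduction effects. To isolate the sensor, calculate I = R(sensor) / R(empty vector), taking its confidence interval from the genotype-by-vector interaction on log force, with preparation in the model. Values above one indicate masking. Absolute forces will show whether dystrophic bundles improved, healthy ones declined, or both. Pool only if the interval excludes meaningful distortion.

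The evidence for masking is narrow and cardiac, so your bundles could show none, or the reverse. These groups will tell you.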